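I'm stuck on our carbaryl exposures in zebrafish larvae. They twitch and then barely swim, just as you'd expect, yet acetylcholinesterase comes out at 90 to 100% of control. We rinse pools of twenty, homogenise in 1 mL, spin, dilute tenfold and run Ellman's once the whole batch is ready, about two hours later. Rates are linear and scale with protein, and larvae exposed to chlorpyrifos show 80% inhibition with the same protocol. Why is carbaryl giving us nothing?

Your carbaryl inhibition is most likely reversing before you measure it. Carbamylated acetylcholinesterase reactivates with a half-life of roughly tens of minutes, and rinsing and dilution remove the free carbaryl that would inhibit it again. Chlorpyrifos leaves a far more stable phosphorylated enzyme, so its effect survives your two hours.

For the next run:

1. Stagger the exposures and process a few pools at a time. Alternatively, rinse briefly in ice-cold medium, drain, snap-freeze and store at -80°C, thawing individually.
2. Homogenise twenty larvae in about 200 µL of ice-cold buffer and spin for two to three minutes at 4°C, since cold slows reactivation.
3. Skip the advance dilution and add a small volume directly to the Ellman's mix, ideally within ten minutes of homogenising.
4. Use the first two or three minutes of the trace, treating controls identically.

To confirm, assay one exposed homogenate immediately, then dilute it as usual and repeat after 30, 60 and 120 minutes at room temperature, alongside a control. Activity climbing towards control settles it.

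If even the immediate reading is normal, preincubate control homogenate with about 10 µM carbaryl for 15 minutes, comparing your stock with a fresh one. Report your larval inhibition values as minimum estimates, because some recovery is unavoidable.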